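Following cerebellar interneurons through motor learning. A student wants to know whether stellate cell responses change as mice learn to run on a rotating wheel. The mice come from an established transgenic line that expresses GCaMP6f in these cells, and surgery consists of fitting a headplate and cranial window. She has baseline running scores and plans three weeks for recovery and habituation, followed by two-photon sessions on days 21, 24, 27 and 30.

A hasty review would move these sessions into the first ten days, sacrificing recovery and habituation to meet a deadline that does not apply.

Early scheduling matters when cerebellar interneurons lie near a local AAV-hSyn-D3cpv injection. Such cells accumulate large amounts of indicator, become imageable by days 3–4, and may stay usable only until about day 6, or day 12 with mannitol. Those timings are approximate and specific to that preparation. Here the indicator comes from an established transgene, and no virus is injected. Surgery starts no surge of expression, so there is no injection-related deadline to count backward from and no reason to give mannitol to disperse virus.

The student should proceed with her usual schedule.

1. Implant the headplate and window on day 0, with standard analgesia and postoperative monitoring.
2. Let the animals recover and the window clear for about two weeks.
3. During the third week, habituate them to head fixation in gradually longer sessions. Keep the wheel locked so that learning does not begin before recording.
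4. Around day 20, select fields and collect reference stacks, using blood vessels as landmarks.
5. Record on days 21, 24, 27 and 30, keeping laser power, depth and time of day consistent. Log running speed alongside fluorescence.
6. Correct motion and match cells to the reference stacks. Apply routine exclusions for clouded windows, focal drift or abnormal morphology.
7. Calculate ΔF/F as (F − F₀)/F₀, where F₀ is each cell's baseline fluorescence in that session. Compare sessions at matched running speeds, treating the mouse as the unit of replication.

The three-week interval serves her well, because it provides a settled window and calm animals before learning begins. She can keep her bookings as they stand.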